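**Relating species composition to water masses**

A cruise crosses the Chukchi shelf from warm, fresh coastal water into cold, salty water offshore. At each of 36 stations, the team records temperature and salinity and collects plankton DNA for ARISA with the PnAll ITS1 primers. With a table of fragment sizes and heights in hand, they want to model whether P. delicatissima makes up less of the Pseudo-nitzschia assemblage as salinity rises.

The customary response variable is the species' peak height divided by all signal in the expected size range, but here that ratio can manufacture a trend. PnAll also amplifies Fragilariopsis oceanica, whose 190 bp product passes the size filter. When it supplies a fraction f of the signal, every Pseudo-nitzschia proportion is multiplied by 1 − f. Because it favors cold, salty water, a species with a constant share of its genus can appear to decline offshore.

Build the response variable from identified peaks instead. Correct fragment sizes using sequenced products, and sort the peaks into regionally verified Pseudo-nitzschia, F. oceanica and unassigned. Divide the P. delicatissima height, at 168 bp, by the sum of the first group alone. Omit stations without confirmed targets from this model, since their proportions are undefined.

Fit the model, then refit it with unassigned peaks added to the denominator. These may or may not belong to the genus, so sequence any that alter the salinity conclusion. Plot the F. oceanica and unassigned shares of total signal separately.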